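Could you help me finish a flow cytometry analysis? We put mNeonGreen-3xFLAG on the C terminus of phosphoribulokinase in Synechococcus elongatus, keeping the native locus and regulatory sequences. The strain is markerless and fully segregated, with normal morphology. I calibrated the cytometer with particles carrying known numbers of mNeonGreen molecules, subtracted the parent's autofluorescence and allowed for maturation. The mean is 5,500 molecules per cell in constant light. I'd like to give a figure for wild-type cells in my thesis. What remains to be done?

Your working estimate should be about 11,000 copies per wild-type cell. The cytometer counts what the engineered cells contain, and in this organism your tag tends to cut a protein's abundance roughly in half. Native regulation and a role in the Calvin cycle do not prevent that. Because the molecules really are missing, even a perfectly calibrated instrument would give a low answer.

Here is the plan I would follow.

1. Keep using the segregated, markerless strain. An earlier intermediate with its selection cassette may be brighter, but that does not make it a better guide to wild type. Confirm normal localization under a microscope, since cytometry won't show it and the default below excludes mislocalized fusions.

2. Divide your count by r, the ratio of tagged to wild-type abundance. For now, use 5,500/0.5 = 11,000. This is probably your largest remaining correction. Its basis is narrow, so acknowledge that the loss could be greater or absent.

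3. For a firm thesis figure, measure r. Grow about four cultures of each strain alongside one another, matching light, medium and harvest density. Submit whole-cell lysates for mass spectrometry and compare the kinase's native peptides that both strains share.

4. Normalize against the bulk proteome. Look at the binding partners CP12 and Gap2, but don't use them as loading controls. An untagged partner can drop along with the fusion, preserving stoichiometry while both are depleted. Carbon flux might differ too.

5. Run a western blot for free mNeonGreen, which the cytometer would count as though it were intact enzyme.

6. Recalculate with your measured r, then take the ratio of your answer to an independent absolute measurement from untagged cells in similar light. A good correlation across several proteins is insufficient, as it would survive all of them being halved.

In the thesis, give both the fusion count and the wild-type estimate, and state whether r was assumed or measured.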